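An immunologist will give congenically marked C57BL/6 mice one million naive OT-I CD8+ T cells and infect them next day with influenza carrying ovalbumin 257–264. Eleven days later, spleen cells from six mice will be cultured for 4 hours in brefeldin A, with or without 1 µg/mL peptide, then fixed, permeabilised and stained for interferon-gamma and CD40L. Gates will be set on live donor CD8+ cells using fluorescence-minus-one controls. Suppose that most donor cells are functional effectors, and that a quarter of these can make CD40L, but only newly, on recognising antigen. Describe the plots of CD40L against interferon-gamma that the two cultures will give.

The signal begins when peptide binds H-2Kb on the spleen cells and triggers the donor effectors. Four hours is enough to make both proteins. Residual viral antigen could activate cells without added peptide, but little should remain in the spleen at day eleven, so that background should be small.

New CD40L could then be lost, since at the surface it meets CD40 on B cells and is internalised or shed. Here, however, brefeldin A is present throughout and holds it in the endoplasmic reticulum, along with interferon-gamma. That would defeat a surface stain, but you fix and permeabilise first, so the trapped protein is retained and accessible. Stimulation may dim CD8 somewhat, but rarely enough to lose donor cells from a sensible gate.

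With interferon-gamma on the horizontal axis, the culture without peptide will show nearly all cells in the lower left, double-negative quadrant. With peptide, most will move right. Roughly a quarter of those will also move up, forming a double-positive shoulder or cloud, with very few positive for CD40L alone. If, for illustration, 80% respond, expect about 60% with interferon-gamma only, 20% double positive and 20% double negative.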